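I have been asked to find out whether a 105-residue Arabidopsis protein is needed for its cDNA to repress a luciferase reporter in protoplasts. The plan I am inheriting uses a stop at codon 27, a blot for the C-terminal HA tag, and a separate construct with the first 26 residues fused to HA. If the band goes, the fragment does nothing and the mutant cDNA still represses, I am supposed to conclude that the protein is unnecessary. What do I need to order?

That outcome would leave me with a 26-codon reading frame that I had never shown to be inactive in its own context. Puumala virus NSs, expressed from a plasmid, keeps its full inhibition of an interferon reporter with a stop at codon 21, although its bands disappear and a tagged copy of the remaining peptide is inactive. I can't assume a plant protein does the same, but I would draw exactly the wrong conclusion if it did.

So I need a cDNA that is almost identical and makes no product. I'll put a stop at codon 2 and check the blot for smaller proteins from internal starts. Then I'll measure repression by that construct, the unchanged codon 27 mutant, wild type and empty vector together, repeating with independent protoplast preparations. The mutant keeps its downstream sequence and has nothing attached to its peptide, so I needn't settle which of those differences could silence a tagged fragment.

If codon 27 represses more than codon 2, I have an active truncation. I'll order the codon 2 primers and try that allele first for deciding whether the protein is needed.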